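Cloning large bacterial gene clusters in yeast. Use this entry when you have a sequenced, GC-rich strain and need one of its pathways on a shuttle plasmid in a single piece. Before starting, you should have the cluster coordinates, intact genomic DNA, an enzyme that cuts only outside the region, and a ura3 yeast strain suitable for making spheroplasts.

1. Lay out the vector as left arm, ADH1 promoter, cut site, URA3, right arm. External arms escape the roughly 130 bp limit between promoter and gene, while 5-FOA still eliminates recircularized vector. Short internal hooks risk giving no clones, and long arms alone give mainly empties.
2. Include the outermost genes' entire upstream regions, because a truncated promoter can silence the pathway.
3. Amplify arms of about 1 kb from within the genomic fragment. Preserve their order and orientation so that recombination closes a circle.
4. Assemble them with the cassette in a cassette-free backbone. Replace any stuffer with a short linker bearing a unique site, since reclosure must restore URA3 expression.
5. Cut that site and transform 0.1–0.2 µg with 2–4 µg digested DNA. Select the backbone marker on 1 mg/ml 5-FOA, because captures lose URA3.
6. Check both ends and the midpoint by PCR, then digest the plasmids, since survival alone does not prove capture.

This default rests on modest evidence. Hooks of 50 bp remain acceptable when economy outweighs succeeding first time.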